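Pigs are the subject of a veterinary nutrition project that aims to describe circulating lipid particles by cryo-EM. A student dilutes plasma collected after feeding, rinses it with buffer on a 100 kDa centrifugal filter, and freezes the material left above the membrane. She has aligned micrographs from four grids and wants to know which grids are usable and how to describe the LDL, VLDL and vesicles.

Question 1. Should abundant LDL be obvious?

No. Plasma proteins remain after rinsing and overlap LDL in the image. Call 18–25 nm candidates putative.

Question 2. Which grids should she keep?

She should keep those with thin vitreous ice and discernible VLDL, accepting granularity and only occasional small vesicles. These expectations come from qualitative human observations, so she should compare purified LDL in buffer and spiked into pig retentate.

Question 3. Would a 35 nm size exclusion column reveal LDL?

No. It removes the background but depletes LDL too. She should pilot density ultracentrifugation.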